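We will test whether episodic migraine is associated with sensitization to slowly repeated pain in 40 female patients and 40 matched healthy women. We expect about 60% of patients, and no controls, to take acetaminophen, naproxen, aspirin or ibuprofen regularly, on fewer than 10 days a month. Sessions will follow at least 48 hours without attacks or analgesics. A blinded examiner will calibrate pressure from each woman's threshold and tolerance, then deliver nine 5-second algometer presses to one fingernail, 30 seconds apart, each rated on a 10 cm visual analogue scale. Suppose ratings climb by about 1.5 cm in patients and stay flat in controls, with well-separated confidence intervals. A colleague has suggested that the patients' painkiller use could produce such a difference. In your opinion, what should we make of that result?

Your readout is the change in reported pain across identical presses, so painkillers would have to steepen that change, since a simple shift in sensitivity is largely absorbed by individual calibration. Could residual drug do it? After 48 hours, acetaminophen and ibuprofen are essentially gone and roughly a tenth of the naproxen remains. Aspirin's platelet effect persists, but offers no good route to escalating nail pain. Any lingering analgesia should, if anything, dampen the climb.

Lasting sensitization from medication is the stronger version of your colleague's argument. However, that is associated with overuse, defined for these drugs as 15 or more days a month, and your patients are well below that. If migraine contributed nothing, the 24 or so users would need to climb about 2.5 cm while the 16 non-users stayed flat. That is implausibly large for intermittent use of simple analgesics.

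I would read the result as good evidence that episodic migraine in women is associated with sensitization to slowly repeated pain between attacks, without implying which causes which. Show the slopes for users and non-users separately to answer your colleague. I expect both to climb, and a somewhat steeper slope in users could simply reflect more severe migraine.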